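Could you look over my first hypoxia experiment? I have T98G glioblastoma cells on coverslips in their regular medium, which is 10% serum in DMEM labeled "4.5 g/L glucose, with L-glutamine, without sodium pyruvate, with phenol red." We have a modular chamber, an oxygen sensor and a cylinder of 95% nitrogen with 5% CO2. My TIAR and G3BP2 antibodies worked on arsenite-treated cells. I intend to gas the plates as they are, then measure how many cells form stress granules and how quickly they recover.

Your cells can go into the chamber in the medium they have now. I always check the formulation because sodium pyruvate can suppress hypoxic granules, although the evidence for that is still sparse. Cultures in Neurobasal, DMEM/F12 or DMEM with pyruvate call for a change to pyruvate-free medium about an hour ahead. Your label shows that it is already left out, so you need no such change, and the serum is fine.

I would run the experiment as follows.

1. Set aside coverslips for the end of hypoxia and for 15, 30, 60 and 120 minutes of recovery, using a separate plate for each time. Include normoxic controls and an arsenite staining control.
2. Immediately before gassing, aspirate half the medium from every well, controls included. This shrinks the reservoir of dissolved oxygen.
3. Run your gas through the chamber for ten minutes and confirm that the sensor reads below 1%. The CO2 in your mixture will protect the pH.
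4. Seal the chamber and incubate at 37 °C. As T98G is an established line, start with two hours in total, repeating the flush after the first hour.
5. Fix the first plate the moment you open the chamber. Granules disperse within 15–30 minutes once oxygen returns, so a delay will lower your count. Put the recovery plates in the normal incubator and fix them on schedule.
6. Stain for TIAR and G3BP2, accepting only cytoplasmic foci that contain both. Examine about ten fields and no fewer than 100 cells per condition, in triplicate.
7. Plot the percentage of positive cells and the number of granules per positive cell against recovery time.

For later runs, use the briefest exposure that gives a clear signal while the normoxic cells remain negative. Include the full medium formulation in your methods so that others can reproduce the conditions.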